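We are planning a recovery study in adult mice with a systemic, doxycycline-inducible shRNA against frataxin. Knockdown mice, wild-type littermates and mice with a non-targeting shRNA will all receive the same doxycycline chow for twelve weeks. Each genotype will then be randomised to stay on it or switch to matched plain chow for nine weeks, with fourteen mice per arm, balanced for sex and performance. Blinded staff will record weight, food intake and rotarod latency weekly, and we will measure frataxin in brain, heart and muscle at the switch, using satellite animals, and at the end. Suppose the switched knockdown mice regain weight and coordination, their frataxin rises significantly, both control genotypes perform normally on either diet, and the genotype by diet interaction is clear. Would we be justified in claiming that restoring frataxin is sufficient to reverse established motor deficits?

Your design takes care of most ways a recovery can be illusory. Mice improve on the rotarod with practice, but the knockdown mice staying on doxycycline get just as much of it. Randomising with balanced performance deals with regression to the mean, and blinding deals with hopeful scoring. Weight affects latency too, although heavier mice generally fall sooner, so regaining it is unlikely to manufacture better coordination.

The switch itself is harder to interpret, because it lets frataxin return and also removes a drug that inhibits mitochondrial translation. Normal performance in both control genotypes shows that mice with ordinary frataxin levels tolerate that drug, even while expressing a hairpin. But would a mouse short of frataxin tolerate it? Frataxin is needed to build the iron-sulphur clusters of the respiratory chain, and doxycycline can reduce the supply of that same chain's mitochondrially encoded subunits. A burden that healthy neurons and muscle absorb could disable cells with no reserve left. Findings on whether doxycycline actually does this vary from lab to lab.

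If so, withdrawing doxycycline could improve weight and coordination even if the returning frataxin contributed little. The controls would stay normal, frataxin would rise because the hairpin was off, and only knockdown mice would respond to the diet, giving a clear interaction. Every result you describe would appear under either explanation. Your satellite measurements cannot separate them, since the protein only returns once the drug is going away.

I think restored frataxin probably would account for much of the recovery, but that is a judgement from its biology, and this experiment cannot tell you how much. Sufficiency would need a separate test in which impaired mice stay on doxycycline and receive either shRNA-resistant frataxin or a control vector, with delivery to the relevant tissues confirmed.

I would run the study as planned and make the narrower claim that established motor deficits are reversible on doxycycline withdrawal, accompanied by rising frataxin. That is valuable, because it shows the dysfunction is not permanent. You would not yet be justified in saying that restoring frataxin is sufficient.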